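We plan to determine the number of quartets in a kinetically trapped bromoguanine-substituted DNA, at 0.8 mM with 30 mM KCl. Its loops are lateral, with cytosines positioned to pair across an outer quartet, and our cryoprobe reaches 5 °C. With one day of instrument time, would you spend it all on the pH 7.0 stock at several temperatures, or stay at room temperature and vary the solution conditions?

The choice turns on the fact that part of your core is covered by bases with two accessible protonation states. Nuclei beside any two-state switch give sharp lines if switching is very fast or very slow. Between those limits they may give nothing you can see.

In this fold, the covered quartet loses all four iminos around neutral pH, probably as the C•C pairs pick up and shed protons. Cooling sounds like a way to reach the slow limit, but these loops don't get there even at −10 °C. You could obtain 12 protons at every temperature and take the agreement as proof of three quartets when there are four. Warming can sharpen loop signals, but isn't known to bring the iminos back.

So vary the solution, and make pH the variable. Adjust the folded stock to about 4.5, 5.0, 5.8, 6.5, 7.2, 8.3 and 9.4, recording each at 25 °C. Never reanneal along the way, or you will be comparing different mixtures. The aromatic peaks should show the same conformer proportions throughout.

Take your answer from the fullest spectrum, probably one below pH 6, and treat alkaline points only as support. Because four iminos can coincide, use one conformer's total Hoogsteen area divided by four times its one-proton area.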